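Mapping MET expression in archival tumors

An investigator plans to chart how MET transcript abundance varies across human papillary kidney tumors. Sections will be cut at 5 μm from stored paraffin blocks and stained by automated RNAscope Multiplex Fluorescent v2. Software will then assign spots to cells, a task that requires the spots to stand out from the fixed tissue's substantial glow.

Timing is the key decision when photobleaching such sections. Although pretreatment seems the safest moment, bleaching before probe hybridization reduces staining quality. This rests on experience rather than systematic testing. Bleaching after amplification leaves spots that software can count, and it keeps the peroxide away from the dyes.

Complete AMP1–3 and rinse in PBS. Immerse the slides in PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide for 30 minutes on a white lightbox. Rinse thoroughly in sterile deionized water and wash buffer, and only then apply the HRP reagents and fluorophores.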